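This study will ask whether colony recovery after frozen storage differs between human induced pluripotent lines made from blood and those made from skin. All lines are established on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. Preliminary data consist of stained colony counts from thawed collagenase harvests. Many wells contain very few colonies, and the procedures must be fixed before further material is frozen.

Harvest selection. Accutase single cells will be the candidate preparation. Conventional clumps can recover worse on these feeders, leaving counts too low to reveal differences between lines. Because support is limited, a pilot will compare both preparations from matched wells, and one will then be used throughout. That pilot cannot separate enzyme effects from aggregate size.

Processing. Each PBS-rinsed well of a six-well plate will receive 1 ml of Accutase at 37°C until readily dispersed. Cells will be pipetted gently, diluted with 4 ml of medium, strained, counted, pelleted at 200 × g for five minutes, and frozen in DMSO at one well per vial. Recovery will use triplicate wells of fresh mesenchymal feeders. No bFGF will be added, since it depresses single-cell recovery in this system.

Endpoint. We will score undifferentiated, alkaline phosphatase-positive colonies on day 12. Yield will equal the mean count divided by the fraction of a harvested well plated in each recovery well. Survival per cell would obscure total output. Tissue origins will be compared with lines as replicates, and markers and karyotypes will be reported alongside yields.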